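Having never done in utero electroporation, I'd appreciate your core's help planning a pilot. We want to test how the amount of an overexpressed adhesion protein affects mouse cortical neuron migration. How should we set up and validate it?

I'd electroporate at E14.5, targeting upper layer neurons, and relate each cell's position at E18.5 to its own protein level. Plasmid uptake varies widely between cells, so DNA concentration only roughly sets dose.

1. Arrange animal approval and surgical training, then practise with GFP alone in timed pregnant CD1 mice.
2. Try a tagged CAG construct at 0, 0.1, 0.5 and 1.5 µg/µl with 0.5 µg/µl CAG-GFP, equalising total DNA with empty vector. Use endotoxin-free preps.
3. Inject about 1 µl with Fast Green into one lateral ventricle. Give five 50 ms pulses of about 35 V, one second apart, with the positive paddle over the target cortex. Keep embryos warm and moist.
4. Aim for five or six brains per condition across at least three litters.
5. Stain matched coronal sections for the tag and image at fixed, unsaturated settings. Measure the tag directly, since GFP is an imperfect proxy. Check membrane localisation, and compare total protein staining with untransfected neighbours to estimate overexpression.
6. Score position blind, from ventricle to pia, treating brains as replicates and accounting for litter.

If CAG expression disrupts progenitors or radial glial fibres, switch to a neuronal Dcx or NeuroD1 promoter. A later P7 harvest will distinguish delay from arrest.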